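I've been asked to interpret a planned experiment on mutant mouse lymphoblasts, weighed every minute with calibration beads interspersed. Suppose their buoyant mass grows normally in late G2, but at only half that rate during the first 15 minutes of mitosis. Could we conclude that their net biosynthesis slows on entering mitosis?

Instrument drift is the obvious worry, but the beads will track that.

I'm more interested in using an overall change to measure one process, since other processes can pad the figure. Carbon loss overstates polymer biodegradation in sludge that way, probably because fragments stick to surfaces.

Here, mitotic swelling can add mass, possibly as ions, and create an apparent burst of biosynthesis even alongside a real rise in translation. These mutants may well swell. But to mislead me, an addition would have to explain the result, and my result would be a decrease. Removing any swelling contribution would only deepen it.

So yes, we could conclude that net biosynthesis slows. I'll calculate each cell's mitotic-to-G2 rate ratio and test whether the mean is below one.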